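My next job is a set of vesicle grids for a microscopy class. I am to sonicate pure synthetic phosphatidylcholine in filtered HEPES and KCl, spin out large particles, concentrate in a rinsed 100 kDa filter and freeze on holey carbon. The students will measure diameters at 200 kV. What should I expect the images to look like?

This takes large objects straight from a concentrator to a grid, so any small contaminant above the cutoff would be enriched too, and could cloud the images. Affinity-purified vesicles from cells can suffer in this way, probably from leftover proteins, protease and fragments. That is why I would run those over a sizing column and freeze the void peak.

But such background needs a source. My tube will hold only lipid, buffer and salt, with no lysate and no enzyme added, so a column would have none of that material to remove. In thin ice I expect distinct, mostly round bilayer rings against a plain background. I will concentrate and freeze directly, screening blot times as usual.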